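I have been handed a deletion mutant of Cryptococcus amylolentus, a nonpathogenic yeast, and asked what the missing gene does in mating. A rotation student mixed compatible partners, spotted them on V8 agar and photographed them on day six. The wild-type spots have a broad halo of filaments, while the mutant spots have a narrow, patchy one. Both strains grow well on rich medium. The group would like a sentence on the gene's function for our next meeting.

Pictures like these arise when filaments grow out of a crowded patch for days, so they show one late moment at the rim and hide when things began. In C. neoformans, a mutant lacking a mating repressor can filament by about 8 hours and still end up with the smaller halo, possibly because its response also finishes sooner. I could get this gene backwards. What I need most is the time of onset and a view of well-separated interior cells.

I will coat slides with a thin film of V8 agar and mix the partners equally, matching cell counts across strains. I will try several dilutions and keep one at which interior cells lie apart but wild type still filaments. Each suspension goes on one end of a slide, which I tilt to spread it. The slides stay moist at 26°C under matched lighting, beside ordinary spots. Each parent also gets its own slide, since a derepressed mutant may filament alone.

I will start with observations at 8–9, 18 and 44 hours, moving the first until wild type shows few or no filaments. At 100–200×, I will photograph interior fields of similar density and divide filaments by cells or microcolonies, logging edges separately.

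An earlier start with more interior filaments means repression, whatever the halo does. A later start with fewer supports promotion. Overexpression should do the opposite, and pheromone transcripts, sampled every 3 hours from mixing to 12 hours and again at 24, should agree. Neither complementation nor basidium timing can settle the direction.

The reversal rests on largely qualitative evidence for one regulator in serotype D, and other labs' results are mixed, so I must compare slides with spots in my species. For now, my sentence is that the late halo is reduced and the direction is unresolved.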